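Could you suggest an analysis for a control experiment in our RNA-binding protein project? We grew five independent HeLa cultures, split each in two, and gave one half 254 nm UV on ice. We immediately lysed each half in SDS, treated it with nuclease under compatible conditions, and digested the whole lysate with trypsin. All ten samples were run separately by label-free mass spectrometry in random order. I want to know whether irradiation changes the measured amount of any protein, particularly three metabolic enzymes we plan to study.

An ordinary paired comparison will answer this. Separately processed controls become misleading when crosslinked complexes are enriched at a Trizol interphase, because more free protein is recovered when those complexes are present. That experiment needs isotope-labeled cells pooled before extraction, followed by an RNase-dependent gel shift to establish binding. You digested the whole lysate, so there was no interphase to carry extra protein along. Your unirradiated halves are suitable controls as they stand.

1. Search all ten runs together, controlling peptide and protein false discovery rates at 1%. Remove decoys and contaminants.

2. Check identification counts, total signal and missed cleavages for each run. Exclude a sample only for a clear technical failure.

3. Take log2 intensities and normalize the sample medians, which is reasonable when most proteins should be unchanged.

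4. Keep proteins measured in both halves of at least four cultures. List those seen in only one condition separately.

5. Subtract the unirradiated value from the irradiated value within each culture. Test these differences with a moderated t-test, and apply the Benjamini-Hochberg correction.

6. Report fold changes, confidence intervals and adjusted p-values. For the three enzymes, decide beforehand how large a change would matter, and see whether the intervals exclude it. A nonsignificant result with a wide interval does not show that a protein is stable.

7. Inspect the individual peptides of any protein that changes. UV can modify residues, so the loss of one peptide may reflect photochemistry, whereas a consistent fall across peptides points to less protein in the digest.

Describe the results as changes in measured protein abundance after irradiation. You can go ahead with the data you have, without labeling or repeating anything.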